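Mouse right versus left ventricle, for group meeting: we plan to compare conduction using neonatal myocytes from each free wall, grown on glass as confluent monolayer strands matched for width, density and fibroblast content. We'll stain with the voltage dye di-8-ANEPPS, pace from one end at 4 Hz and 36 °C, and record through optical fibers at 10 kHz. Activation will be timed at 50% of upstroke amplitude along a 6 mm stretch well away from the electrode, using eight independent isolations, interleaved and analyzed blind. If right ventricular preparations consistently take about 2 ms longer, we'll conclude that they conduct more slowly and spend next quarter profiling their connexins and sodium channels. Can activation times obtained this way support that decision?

The first consideration is whether 2 ms is resolvable. At a plausible 30 to 50 cm/s, an impulse crosses 6 mm in 12 to 20 ms, so the delay would represent roughly 10 to 15% slower conduction. Sampling at 10 kHz places twenty samples within that difference, and di-8-ANEPPS responds far faster than the upstroke.

A subtler concern is that each fiber averages over several cells, broadening the optical upstroke, and that the two populations may have different upstroke shapes. However, the half-amplitude point approximates when the wave passes the center of the field, and any consistent offset cancels between sites on the same strand. Stimulus latency cancels likewise, while recording well away from the electrode avoids directly excited tissue. Contraction follows the upstroke, so motion should have little effect on timing.

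The delay might instead reflect how the cultures were made or handled. Yet width, density and fibroblast content, the main structural alternatives, are matched, and confluent strands constrain the wave to a known path. Rate and temperature are fixed. Dye phototoxicity can slow conduction, but both groups undergo the same procedure, and interleaving protects against drift favoring either one. Blinded analysis and consistency across eight independent isolations address selective reading and an unrepresentative culture.

The remaining question is whether the follow-up fits the finding. Activation times cannot distinguish weaker coupling from reduced excitability, but the plan does not require them to. Connexins and sodium channels are the leading candidates for those two mechanisms, and profiling both is a reasonable next step.

A consistent 2 ms increase in transit time would support slower conduction in these cultured neonatal right ventricular strands and justify the profiling. I recommend proceeding as planned.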